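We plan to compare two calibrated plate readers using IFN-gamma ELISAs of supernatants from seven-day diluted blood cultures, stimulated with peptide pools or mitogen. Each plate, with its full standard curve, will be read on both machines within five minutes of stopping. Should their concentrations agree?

**Best answer:** Colour drift is the usual suspect, but five minutes makes it negligible.

Your cultures do leave reagents among working enzymes, which can transform them, much as a leftover polymerase turns spare primers into dimers. Peptides can give little IFN-gamma in week-long whole blood, probably through degradation. Laboratories differ on this, so someone measuring antigen recognition should check against recombinant protein, the safer choice for that purpose.

To bias your comparison, though, the loss would have to affect one machine's samples differently, and both read the very same wells. Expect close agreement within the assay's working range, which your standards span. Keep the cultures as planned, use matching wavelengths, fit each reader's own curve, and plot the paired differences against their means.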